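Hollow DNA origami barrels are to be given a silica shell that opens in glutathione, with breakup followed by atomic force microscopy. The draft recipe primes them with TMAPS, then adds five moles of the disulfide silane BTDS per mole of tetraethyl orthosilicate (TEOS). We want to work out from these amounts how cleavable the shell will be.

A shell records what deposited, which can differ from what was supplied. BTDS carries two silicons, so the feed favors it 10:1. Assuming first-order deposition, the early shell's ratio is 10 × k(BTDS)/k(TEOS), where k is each rate constant. If bulky BTDS is much slower, TEOS builds an uncleavable network first.

Therefore, omit TEOS. Per nucleobase, give 50 nM barrels six TMAPS and then 125 BTDS molecules, and rotate for four days. These kinetics are inferred and laboratories disagree, so check that only reduced barrels lose protection against magnesium removal.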